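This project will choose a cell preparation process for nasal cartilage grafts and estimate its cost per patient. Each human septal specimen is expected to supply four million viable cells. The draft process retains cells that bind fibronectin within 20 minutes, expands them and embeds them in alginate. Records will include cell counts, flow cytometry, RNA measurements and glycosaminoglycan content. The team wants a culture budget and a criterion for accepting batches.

These records arise from a binding step that is not specific to progenitors, followed by culture that itself raises stem cell markers. About half of fresh septal cells can attach. A budget based on articular attachment would be about fivefold too small in culture area, and one based on progenitor frequency about fiftyfold. A marker criterion would probably pass unselected cells too. We will therefore proceed as follows.

1. We will reserve one million cells unsorted and apply three million to fibronectin, keeping the unattached fraction.

2. We will forecast attachment as input × 0.55, with limits of 35–70%, and calculate area as cells divided by density. The expected 1.65 million cells need 330 cm² at 5,000 cells/cm². We will order for 420 cm², or six T75 flasks, and budget separately for controls.

3. Actual yield will be input minus the pooled supernatant and wash count. Microscope counts will check for inflation by handling losses. CD49e will not serve as a predictor.

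4. We will record CD44 and CD90 before and after expansion. All three populations are expected to converge in positivity and grow similarly, so neither result will count as enrichment.

5. The deciding outcome will be glycosaminoglycan content after 21 days in alginate, supported by matrix staining. Populations will be compared within each donor at the same passage.

6. Each population will also undergo type I and II collagen measurement and bone, fat and cartilage induction. We assume no direction, since evidence conflicts on collagen expression and on whether unattached cells form all three lineages.

7. We will cost the unsorted process as the default, because attached cells have no demonstrated matrix advantage over it. Selection will be adopted only for a reproducible gain, and batch acceptance will rest on matrix production.

The supporting evidence is narrow, other laboratories' findings are mixed, and modest benefits remain possible. We will replicate across several donors and revise the budget after our first digests.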